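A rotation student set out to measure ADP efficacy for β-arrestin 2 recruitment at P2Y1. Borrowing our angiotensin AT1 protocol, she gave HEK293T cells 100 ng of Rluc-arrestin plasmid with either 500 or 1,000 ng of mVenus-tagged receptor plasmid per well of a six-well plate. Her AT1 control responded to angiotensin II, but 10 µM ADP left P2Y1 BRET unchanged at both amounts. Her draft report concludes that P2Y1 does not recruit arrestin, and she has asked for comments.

An agonist-induced BRET change counts only arrestin that was not already on the receptor. Because P2Y1 is constitutively active, plentiful receptor can take up the pool beforehand, making strong recruitment look like none. The AT1 control shows that the equipment works, but this problem depends on the receptor. Her two DNA amounts are also likely to share one plateau.

The essential revision is to go far lower. She should leave arrestin at 100 ng and screen receptor at 1, 3, 10, 30, 100, 300 and 1,000 ng, adding empty vector to a constant total. An arrestin-only transfection supplies the background.

Every level needs three treatments, read at 15 minutes: vehicle, 10 µM ADP and 1–10 µM MRS2500. The last is an inverse agonist, preferable to MRS2179 because it is roughly a hundred times more potent. From the mVenus/Rluc emission ratios, she should report net basal BRET (vehicle minus arrestin-only) beside ΔBRET (drug minus vehicle).

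If her original cells had too much receptor, the top doses will have high baselines that MRS2500 lowers and ADP scarcely raises. Those doses are useful for inverse agonist curves. Further down, the MRS2500 effect should weaken as an ADP effect emerges. She should measure efficacy wherever the positive ΔBRET is greatest and holds up across transfections. I cannot name that dose in advance, since these amounts are exploratory and the evidence covers only tagged P2Y1 in one cell line.

The report also needs controls. Rluc counts should be similar throughout, and less receptor should mean less basal BRET. That baseline should approach a ceiling against the acceptor-to-donor expression ratio, with free mVenus giving only a shallow line. A baseline with 0.2 U/mL apyrase will test for secreted nucleotides, although it cannot rule out local release and is unlikely to restore the response.

Should she find neither an elevated baseline nor an ADP response, prior recruitment is not the cause, and she should look elsewhere, starting with surface expression of her construct.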